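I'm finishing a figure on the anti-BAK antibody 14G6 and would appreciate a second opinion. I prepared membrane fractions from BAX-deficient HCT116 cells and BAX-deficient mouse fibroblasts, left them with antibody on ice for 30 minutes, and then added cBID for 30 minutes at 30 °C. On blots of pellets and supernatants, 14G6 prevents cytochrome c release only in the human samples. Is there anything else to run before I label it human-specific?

Yes, repeat it with the antibody incubation at 30 °C, before cBID. 14G6 binds mouse BAK more slowly and weakly, possibly because a loop beside the epitope moves less readily. After ice, much of the mouse protein is still free, and cBID can activate it before the antibody binds. Your human control cannot reveal this.

1. Give both fractions 5 µg of 14G6 per 50 µL for 30 minutes, with one set at 30 °C and one on ice.
2. Sample each for native gel shift, then add cBID and assay as before.
3. Run equally warmed controls without cBID, with and without 14G6, to check that the mitochondria retain cytochrome c.
4. Expect mouse binding and protection to improve together. These conditions are not optimized, so if protection is partial, extend the incubation until binding plateaus and then increase the concentration.

If your blots bear this out, write "inhibits mouse BAK after pre-incubation at 30 °C." If you cannot repeat the experiment, give the ice condition in the legend and describe the mouse result as inconclusive.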